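Anyone counting astrocytes in mouse brain would assume that a stain which works in the middle of a nerve tract also works at its sides. Yet I read that the marker S100B, nearly universal at the midline of the corpus callosum, is lacking in many lateral astrocytes. Those cells go uncounted. Evidently, proving a detector on one version of its target proves little about the next.

Now for my own job.

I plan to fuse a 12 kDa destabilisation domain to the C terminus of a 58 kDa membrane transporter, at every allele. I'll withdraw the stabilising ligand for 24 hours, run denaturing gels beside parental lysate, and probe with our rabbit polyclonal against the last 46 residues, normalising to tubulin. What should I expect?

I too am trusting a detector with an altered target, and if the alteration removes what it recognises, presence will read as absence. Native transporter corresponds to the midline cells, and the fusion to the lateral ones. I might get an empty lane and claim complete knockdown with nothing degraded.

Unlike those cells, my fusion keeps its marker, down to the last residue. Even so, a polyclonal against a whole short tail can lose all binding once that tail is tagged, possibly because its dominant antibodies need the free carboxyl end. Denaturing wouldn't restore that. How often this happens is unknown, so I can't predict the blot.

I'll run parental cells and tagged cells with and without ligand, and probe a duplicate with an antibody against a distant region. Only an antibody that shows the roughly 70 kDa fusion with ligand can tell me whether it falls without.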